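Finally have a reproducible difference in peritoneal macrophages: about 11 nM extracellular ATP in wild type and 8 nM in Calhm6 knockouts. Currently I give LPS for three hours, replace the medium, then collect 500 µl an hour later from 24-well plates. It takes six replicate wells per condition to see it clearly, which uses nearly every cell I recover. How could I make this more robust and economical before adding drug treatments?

Shrink the volume, drop the medium change and collect throughout stimulation with an ATPase inhibitor. CALHM6-dependent release is slow, probably because the channel must be made and recruited to the surface, and macrophages degrade ATP within minutes. You're discarding the early release and measuring a dilute remnant of the rest.

Seed 75,000 to 100,000 cells per well in 96-well plates, in 50 to 60 µl of normal calcium-containing medium. Add 100 ng/ml LPS, 50 µg/ml poly(I:C) and 1 mM ARL67156 together, and leave for three hours, reading 25 µl immediately afterwards. Peritoneal cells may differ from the marrow-derived macrophages these conditions suit, so pilot two, three and four hours in separate wells alongside your current method. A medium change itself releases ATP, so rest the cells for at least 30 minutes after any wash, make additions in a small volume, and include time-zero and inhibitor-only wells. Compare the increase over inhibitor alone between genotypes.

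Spike spare wells with 100 nM ATP to check recovery in both genotypes. If it still vanishes quickly, reduce the serum, or add non-lytic luciferase reagent directly to cells in white plates and read continuously, which also gives a whole time course per well.

Triplicates may then suffice. Check LDH and lyse each well afterwards to normalise to total ATP, since small differences in death or cell number could explain 3 nM. Treat mice as your replicates.

Once the gap is clear, run vehicle and drug on both genotypes, as a CALHM6-specific effect should disappear in knockouts. Test each drug against an ATP standard first, because some inhibit luciferase.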